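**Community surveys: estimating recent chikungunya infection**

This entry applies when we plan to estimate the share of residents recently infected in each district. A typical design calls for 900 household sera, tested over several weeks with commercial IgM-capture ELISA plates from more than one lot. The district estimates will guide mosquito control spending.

Counting results from every kit-valid plate can understate infection. One kit's controls, probably biotinylated IgM, signal without antigen or detection antibody and pass while weak detection antibody erases true positives.

1. Verify each kit and lot with several weak-to-strong known positives, because an assay can detect one serum yet miss most.
2. Run an independently confirmed chikungunya IgM serum on every plate, because it depends on the same reagents as residents' sera.
3. Calculate district rates only from plates passing both checks and the kit controls. Retest the others with another lot or assay before counting them.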